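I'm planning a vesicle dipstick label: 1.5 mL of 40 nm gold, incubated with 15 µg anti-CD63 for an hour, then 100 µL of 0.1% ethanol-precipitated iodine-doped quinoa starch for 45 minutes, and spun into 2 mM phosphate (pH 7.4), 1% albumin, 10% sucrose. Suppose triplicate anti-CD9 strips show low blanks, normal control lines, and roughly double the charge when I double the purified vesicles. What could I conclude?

Let's follow one gold particle. During the first hour it meets roughly a few hundred antibodies, assuming ordinary stock concentration, which is enough to give it a protective protein coat. Then starch arrives at about 0.06 mg/mL. Could those chains bridge it to its neighbours? They could, but starch is essentially neutral and the gold is already protected. After the spin, albumin and low salt further favour dispersion.

To spoil the assay, clumps would have to lodge in the membrane or fail to migrate. We would then expect high blanks, weak control lines or an erratic response, and we see none of these. Small clusters could remain, but they would mainly change the calibration slope.

Our particle could also lose iodine to albumin while it waits. Yet enough electroactive label evidently reaches the capture line to report the dose, so this is mainly a question for storage.

We can conclude that this preparation flows, retains binding activity and gives a roughly proportional response to purified CD9/CD63-positive vesicles over the range tested. Aggregation is not materially distorting that result, and we can proceed to a full calibration. Shelf life and performance in biological fluids remain separate questions.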